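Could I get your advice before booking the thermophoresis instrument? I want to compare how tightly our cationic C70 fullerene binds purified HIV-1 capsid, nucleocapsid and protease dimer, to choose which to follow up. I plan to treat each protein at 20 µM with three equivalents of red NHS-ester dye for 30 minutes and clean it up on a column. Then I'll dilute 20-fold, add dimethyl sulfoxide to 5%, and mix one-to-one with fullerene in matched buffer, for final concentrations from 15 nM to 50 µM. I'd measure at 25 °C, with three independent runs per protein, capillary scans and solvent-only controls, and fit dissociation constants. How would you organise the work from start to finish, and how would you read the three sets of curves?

I'd book it. The design should let you rank the proteins, provided their affinities differ and fall within your measurable range.

I'd start by exchanging each protein into amine-free labelling buffer, keeping nucleocapsid reduced and zinc-loaded, and keeping the protease cold and fresh because it digests itself. After labelling and cleanup, measure recovery and aim for roughly one dye per protein or slightly fewer. Check that each gives steady fluorescence and symmetrical capillary scans, then prepare the fullerene series with 5% dimethyl sulfoxide throughout. Use the same incubation time and instrument settings across your three runs, and analyse a consistent, early time window.

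My first thought is that C70 is coloured, so could it create a false curve by absorbing the red light? Allowing a rough extinction coefficient of 5,000 per molar per centimetre, 50 µM across a 0.04 cm capillary gives an absorbance of only 0.01. That is about 2% of the light, and a constant loss cancels when each trace is normalised to its starting fluorescence. It won't change your ranking. Substantial quenching by contact, or sticking to the glass, would appear in the scans you already have planned.

For the fits, your dilutions leave at most 500 nM protein, so use the quadratic binding equation with the recovered concentration. Constants well below that concentration will look alike and should be reported as upper limits.

Then compare the fitted constants and their spread between runs, ignoring amplitude and direction, which don't measure affinity. Smooth traces giving a curve with both plateaus yield an apparent dissociation constant. A curve still climbing at 50 µM gives only a lower limit, and a flat one means no binding was detected. I'd follow up the protein with the lowest reproducible constant, treating differences within about twofold as a tie.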